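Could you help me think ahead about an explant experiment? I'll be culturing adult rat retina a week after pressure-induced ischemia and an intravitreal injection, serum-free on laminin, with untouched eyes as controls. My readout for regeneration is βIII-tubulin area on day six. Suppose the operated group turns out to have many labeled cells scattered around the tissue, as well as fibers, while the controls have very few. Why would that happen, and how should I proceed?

Expect that pattern. Explants from ischemic, injected eyes send out more glia, and some of these GFAP-positive cells also express βIII-tubulin. By day six there are dozens of double-positive cells around a typical explant, and only a handful around controls.

What sets them off is less settled. Ischemia is a likely trigger, but puncturing the eye and injecting it could also be responsible, and untouched controls can't separate those explanations.

Your area measurement would count these cells as axons, mostly in the very group where you hope to see regeneration. The size of the error is unknown. Only some glia carry tubulin, chiefly around the nucleus, and axon growth may really increase as well. Here is what I would do.

1. Add sham eyes that are punctured and injected without ischemia. You need them before attributing any difference to ischemia.
2. On day six, stain every group, shams included, for βIII-tubulin, GFAP and nuclei.
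3. Have the images relabeled so that the scorer doesn't know the condition.
4. Mark a contour 200 µm from the explant edge, and count each tubulin-positive, GFAP-negative fiber that passes it, around the entire circumference.
5. Where a fiber follows a glial process, trace it individually. Axons often do this, so removing everything that overlaps GFAP would cost you real ones.
6. Present glial outgrowth and double-positive cells apart from the axon counts.

People already score explants this way, though I'm recommending it for its logic and not from a direct comparison of the two readouts.

If you would prefer area, first co-stain several retinas per group, with single-stain controls for bleed-through. Measure area with and without glial signal, keeping traceable axons and regarding labeled cell bodies and unresolved overlaps as possibly glial. That tells you whether glia may be contaminating the measurement, without telling you why they came. Use area if the signal is negligible in every group and the group difference is unchanged by its removal. Otherwise, count the axons.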